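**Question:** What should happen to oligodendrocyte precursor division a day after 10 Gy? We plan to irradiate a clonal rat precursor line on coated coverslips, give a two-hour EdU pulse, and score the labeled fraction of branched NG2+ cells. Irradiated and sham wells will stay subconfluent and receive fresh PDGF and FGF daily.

**Best answer:** Many would worry about growth factors running out, but daily feeding covers that.

Naming irradiated cells by one antigen raises another question, because any other population displaying it would be counted too. Bacterial sugar probes exaggerate specific B cell numbers in that fashion, probably by sticking to Siglec receptors on unrelated B cells. In irradiated rat brain, dividing microglia surge and can be branched and NG2+, so Iba1+ cells must be excluded there.

That error requires microglia to be present. Your cultures descend from one precursor cell, and microglia belong to a separate lineage, so there are none to miscount.

Expect EdU labeling to fall as DNA damage checkpoints engage, by an amount that depends on the line. Score NG2 and EdU just as you intended.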